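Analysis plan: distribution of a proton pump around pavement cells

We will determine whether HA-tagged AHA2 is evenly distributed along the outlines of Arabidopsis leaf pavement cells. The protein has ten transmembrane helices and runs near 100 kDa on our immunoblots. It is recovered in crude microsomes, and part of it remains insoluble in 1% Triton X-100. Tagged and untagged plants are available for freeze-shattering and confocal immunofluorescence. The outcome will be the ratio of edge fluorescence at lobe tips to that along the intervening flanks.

The ten transmembrane helices make AHA2 an integral membrane protein, of a kind routinely stained after aldehyde fixation. Extra anchoring matters for a peripheral complex such as ARP2/3, which can survive 1% Triton in microsomes yet be lost from aldehyde-fixed cells. That target calls for the crosslinker MBS before and during fixation, after which dilute Triton is acceptable. Our pump is embedded in the bilayer and has no such peripheral attachment to lose, so we will use conventional fixation.

1. We will fix leaf pieces for one hour at room temperature in 2% fresh formaldehyde and 0.5% glutaraldehyde in PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9).
2. After two 10-minute PEM washes, we will blot the pieces, freeze them between slides in liquid nitrogen, and crack them between chilled blocks.
3. Fragments will spend one hour in PBS with 0.1% Triton, followed by two five-minute washes in PBS with 0.05% Triton and 50 mM glycine.
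4. We will block with BSA and apply anti-HA and anti-actin overnight at 4°C. Washing, secondary labeling, further washing and mounting will follow.
5. All images will be collected at the same nonsaturating settings, with untagged leaves defining background.
6. Cells will qualify by intact outlines and positive actin staining, which demonstrates antibody entry. We will select them and mark tips and flanks without viewing the HA channel.
7. We will divide background-subtracted tip intensity by flank intensity for each cell, average the log ratios within each plant, and report the overall ratio with a confidence interval based on plants.

A ratio near one with a narrow interval will support an even distribution. Because confocal imaging cannot reliably separate the membranes of adjoining cells, conclusions will refer to their shared boundary.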